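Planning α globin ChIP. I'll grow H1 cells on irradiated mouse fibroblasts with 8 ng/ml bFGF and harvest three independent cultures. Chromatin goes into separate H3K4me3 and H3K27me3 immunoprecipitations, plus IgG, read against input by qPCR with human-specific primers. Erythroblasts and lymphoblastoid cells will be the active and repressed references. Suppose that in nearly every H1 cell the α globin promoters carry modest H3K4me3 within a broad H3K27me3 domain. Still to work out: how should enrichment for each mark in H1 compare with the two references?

Let's draw the locus three times. In erythroblasts, the promoters are heavily transcribed, rich in H3K4me3 and largely cleared of H3K27me3. In lymphoblastoid cells, they are Polycomb-repressed, with little H3K4me3. In H1, we have a modest H3K4me3 peak inside a broad H3K27me3 domain.

Could we get both H1 signals from two subpopulations, each carrying one mark? Separate immunoprecipitations can't distinguish that from coexistence. But if, say, 5% of cells had differentiated and acquired erythroid levels of H3K4me3, they would contribute only about a twentieth of the erythroblast signal. More importantly, we have assumed that nearly every cell carries both marks, so a mixture isn't the source here. We would need sequential ChIP to demonstrate coexistence on the same chromatin, but not to predict enrichment.

Now let's put the feeders beside the stem cells. If they make up roughly 10 to 20% of the harvest, they add a similar share of chromatin competing for antibody, while human-specific primers ignore them in both input and precipitate. Does antibody run out? A million cells hold roughly 3 × 10¹³ nucleosomes, and a few micrograms of antibody supply roughly 10¹³ molecules. Capacity could therefore matter for an abundant mark like H3K27me3, so we should match chromatin loads. Even with limiting antibody, though, feeders would trim recovery by only about their share, well short of the severalfold contrasts we expect.

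So for H3K4me3, we should see erythroblasts highest, H1 clearly lower but above IgG, and lymphoblastoid cells lowest, at or near background. For H3K27me3, we should see H1 and lymphoblastoid cells both clearly enriched, with erythroblasts near background. H1 should be broadly like the repressed reference for that mark, although our assumption doesn't fix which is higher. Its H3K27me3 should extend into flanking amplicons while H3K4me3 stays near the promoters. We should compare each mark across cell types, since the two antibodies recover chromatin with different efficiencies.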